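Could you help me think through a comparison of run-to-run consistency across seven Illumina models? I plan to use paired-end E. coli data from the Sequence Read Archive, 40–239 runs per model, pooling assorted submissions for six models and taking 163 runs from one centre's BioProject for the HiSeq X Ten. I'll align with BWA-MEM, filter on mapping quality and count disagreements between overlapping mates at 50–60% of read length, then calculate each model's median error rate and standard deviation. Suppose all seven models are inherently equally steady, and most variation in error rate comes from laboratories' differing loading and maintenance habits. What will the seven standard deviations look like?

The HiSeq X Ten will probably have much the smallest standard deviation, while the other six will be larger and broadly similar, depending on their mix of laboratories.

Could that gap come from sampling alone? Under your assumption it would, because most variation arises between laboratories. The six pooled sets include that variation, whereas all 163 X Ten runs share one centre's loading and maintenance habits. Adding runs from that centre would only estimate its narrow spread more precisely, and the instrument would still look falsely steady.

Compare within-centre standard deviations across models, or add X Ten runs from several independent centres and fit centre as a random effect.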